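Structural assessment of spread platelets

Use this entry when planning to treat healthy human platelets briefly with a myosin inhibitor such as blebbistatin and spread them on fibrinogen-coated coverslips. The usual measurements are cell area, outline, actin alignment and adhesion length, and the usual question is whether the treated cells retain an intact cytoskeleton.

1. Look beyond confocal morphology. Low-dose blebbistatin loosens actin bundles and vinculin clusters and dims myosin clusters, while shape looks normal and adhesion length barely changes.
2. Include vehicle and 3 μM blebbistatin controls, the latter to show that your setup detects loosening.
3. Stain everything together, because labelling affects the readouts.
4. Measure bundle packing (cumulative actin intensity across a bundle divided by width) and median myosin IIA cluster intensity by τSTED.
5. Measure vinculin cluster area and localization density by STORM, since length misses internal changes.
6. Report an intact cytoskeleton only when the treated group matches vehicle on these readouts and the blebbistatin control shows lower actin intensity per width.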